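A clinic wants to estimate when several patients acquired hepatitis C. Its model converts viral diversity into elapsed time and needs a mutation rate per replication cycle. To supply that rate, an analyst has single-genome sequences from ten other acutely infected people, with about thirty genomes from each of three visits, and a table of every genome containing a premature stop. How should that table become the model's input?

Count each identical stop once per host, pooling visits. If stops were always lethal, T possible stop-creating substitutions across all genomes would yield N = μT/3 new mutations, giving μ = 3N/T. But defective genomes can propagate, adding copies without adding events. With tens of genomes, chance matches are negligible, so repeats usually indicate descent. Counting copies inflates μ and, since elapsed time scales as diversity divided by μ, makes infections look too recent.

Host-editing hotspots do produce independent matches. Screen for them first, analyse them separately, and merge their repeats only with evidence of common descent.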